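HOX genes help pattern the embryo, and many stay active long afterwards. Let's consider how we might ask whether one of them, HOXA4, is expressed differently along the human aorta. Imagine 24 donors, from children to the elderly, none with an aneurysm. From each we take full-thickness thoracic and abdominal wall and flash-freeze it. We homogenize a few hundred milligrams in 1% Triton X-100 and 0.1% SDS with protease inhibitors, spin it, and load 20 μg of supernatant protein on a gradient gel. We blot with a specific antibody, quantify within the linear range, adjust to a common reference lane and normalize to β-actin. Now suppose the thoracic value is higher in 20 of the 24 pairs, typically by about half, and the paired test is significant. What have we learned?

I start with what this kind of blot was built for: cultured cells and soft tissues, which lyse easily and contain comparable cells from lane to lane. Aorta is tough, layered and rich in matrix, so I need to check both assumptions.

Could extraction mislead me? This buffer leaves elastin and most collagen in the pellet, perhaps with some chromatin-bound HOXA4. But incomplete cell breakage loses β-actin too, and largely cancels. To create this result, HOXA4 would have to be recovered about a third less efficiently than actin specifically in abdominal samples. With identical treatment, I see little reason to expect that.

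Could the thoracic wall simply contain more smooth muscle? It does have more medial layers, but β-actin comes from cells, so the ratio largely corrects for cell density relative to matrix. The mixture of cell types matters more. Even if only smooth muscle made HOXA4, its share of the β-actin would have to be a third lower in the abdominal wall. That could happen in older, plaque-laden specimens, but it is less convincing across 20 of 24 donors spanning childhood to old age. Composition probably affects the size of the difference more than its direction.

I conclude that HOXA4 protein is regionally different in the non-aneurysmal human aorta, with roughly 1.5 times as much extractable HOXA4 relative to β-actin in thoracic as in abdominal wall. That is a finding about whole wall. Assigning it to particular cells would take staining or isolated media, and it does not establish an embryonic origin or a role in aneurysm.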